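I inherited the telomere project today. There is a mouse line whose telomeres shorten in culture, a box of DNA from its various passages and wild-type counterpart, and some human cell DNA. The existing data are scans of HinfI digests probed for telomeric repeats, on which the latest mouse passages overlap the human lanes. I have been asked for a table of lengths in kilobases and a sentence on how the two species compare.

A terminal fragment runs from the last restriction site to the chromosome tip, and in mice that HinfI site lies roughly 10–15 kb inside the start of the repeats. In humans it lies only a few kilobases inside. So my overlapping lanes probably hide much shorter mouse tracts, and raw means could overstate them two- or threefold. I need to fix the numbers in the table themselves.

The probe sees only repeats, while migration reflects the whole fragment. If I follow length down to zero signal, what remains should be subtelomere.

First I'll pick wild-type, early and late samples, confirming that they share a background. Signal is only comparable at equal loading, so I'll measure the DNA fluorometrically after digestion. Everything goes on one pulsed-field gel. The short samples also go on a 0.7% constant-field gel, or I might miss fragments below about 5 kb.

After denaturing and probing, I'll subtract background and read intensity ODᵢ at each length Lᵢ. Each lane yields I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ). Then I'll fit M = S + kI within each gel. If the plots curve or the intercepts disagree, I'll look at loading and interstitial repeats.

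My table will show raw M and M − S with its uncertainty. The human rows need their own offset or sequencing. Should the series prove unusable, I can subtract 10 kb and mark it approximate, though that value rests on C57BL/6 DNA and another strain needs recalibration. S is also an average, so I won't apply it to individual ends.

As a check, I'll do quantitative FISH on both species on one slide, telling the metaphases apart by centromere position. Their intensity ratio should match my corrected lengths. Any passage with M close to S goes for nanopore sequencing, because my error would be as big as my answer.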